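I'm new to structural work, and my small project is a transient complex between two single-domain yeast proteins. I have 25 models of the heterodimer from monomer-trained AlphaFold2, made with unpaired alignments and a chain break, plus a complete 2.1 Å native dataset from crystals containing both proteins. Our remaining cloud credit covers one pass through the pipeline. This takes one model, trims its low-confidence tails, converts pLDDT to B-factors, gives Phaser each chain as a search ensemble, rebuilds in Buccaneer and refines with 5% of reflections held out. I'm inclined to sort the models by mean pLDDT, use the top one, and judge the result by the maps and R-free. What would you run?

The least trustworthy part of your models is probably the way the two proteins sit together. Monomer-trained AlphaFold2 with unpaired alignments has little information about a transient interface, and mean pLDDT mostly reports local confidence, so your top model could easily have the wrong docking. That would matter if you searched with the dimer as one rigid body. Your pipeline gives Phaser each chain separately, however, so the predicted arrangement is discarded and the diffraction data determine the placement. Ranking by interface confidence would select for something you never use.

What you need is two accurate folds, and pLDDT is a reasonable guide to those. Floppy tails can distort the mean, and one good chain can conceal a weaker partner, but predictions of single domains usually differ little in their cores, and the tails get trimmed anyway. Converting pLDDT to B-factors also changes how much each atom contributes to the search, which helpfully downweights doubtful loops. With no hinges between domains, there is little reason to split the chains further.

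A false predicted contact might bend an interface loop, and any search model can bias the first maps. Complete 2.1 Å data should give Buccaneer and refinement enough information to correct such local errors, while the held-out reflections will expose a fit that is only cosmetic. An unexpected space group or a large change on binding remains possible, but nothing you describe suggests either, and a different ranking would be unlikely to rescue them.

I would run exactly what you propose, using the model with the highest mean pLDDT. It has a good chance of working, and you should recognise success by clear placements for both chains, continuous density with convincing side chains, and an R-free falling to around 0.30 or below.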